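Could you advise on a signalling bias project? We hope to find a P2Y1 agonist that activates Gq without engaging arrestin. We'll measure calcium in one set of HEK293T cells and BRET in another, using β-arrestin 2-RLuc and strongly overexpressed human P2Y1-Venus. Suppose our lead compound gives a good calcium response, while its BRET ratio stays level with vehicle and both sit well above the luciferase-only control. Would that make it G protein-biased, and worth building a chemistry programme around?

Calling it biased could commit your chemists to a compound that recruits arrestin perfectly well. Even ADP looks inactive when P2Y1-Venus is highly expressed, because the receptor has taken up arrestin before dosing. Your elevated vehicle reading is the warning sign.

Rebuild the arrestin measurement first. Leave the arrestin plasmid unchanged, and transfect your present receptor amount, one tenth and one hundredth. Retain the luciferase-only cells and confirm that donor output is even. At every level, read vehicle, your lead, 10 µM ADP and 10 µM of the inverse agonist MRS2179 after 15 minutes.

Measure the baseline against the luciferase-only cells and each ligand against its matching vehicle. If MRS2179 lowers the high baseline and ADP starts responding with less receptor, your original condition was masking agonists.

Then compare full curves for your lead and ADP at the level where ADP responds most clearly and reproducibly. Pursue the bias claim only if your lead still recruits poorly there, relative to ADP and to its own calcium activity.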